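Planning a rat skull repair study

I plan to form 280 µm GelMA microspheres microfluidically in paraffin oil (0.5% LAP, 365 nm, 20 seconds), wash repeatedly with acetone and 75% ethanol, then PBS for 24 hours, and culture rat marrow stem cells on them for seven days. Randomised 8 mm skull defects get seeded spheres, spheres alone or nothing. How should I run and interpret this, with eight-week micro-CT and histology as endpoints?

Let's start with what the cells actually encounter. Could preparation residues kill them and hide their benefit? They arrive after crosslinking, so they never see the UV or its short-lived radicals. Acetone, ethanol and LAP are small and water-soluble, and they diffuse across a 140 µm hydrogel radius in roughly minutes. Repeated washes remove the oil, and 24 hours in changed PBS should leave solvents far below harmful levels. GelMA retains gelatin's adhesion sites, so we expect attachment and growth. Live/dead staining and DNA content on days one and seven will confirm this and give us the implanted dose.

Next, could spontaneous healing obscure the differences? An 8 mm defect in an adult rat normally stays open at eight weeks, with some bone at the rim, so we have ample room to see improvement. Unmineralised GelMA contributes little to micro-CT, and histology will distinguish any calcified gel from bone.

We can therefore proceed as planned. We use syngeneic cells, incubate unseeded spheres in the same medium for seven days, rinse both preparations and implant equal packed volumes. We preserve the dura and close the periosteum to retain the spheres. At eight weeks, we measure bone volume and bridging within the original 8 mm cylinder at one threshold, alongside H&E and trichrome sections. Spheres versus empty gives the scaffold effect, and seeded versus unseeded gives the added effect of cells. We expect the most bone with seeded spheres, probably without complete closure, although that wouldn't show that donor cells themselves became bone.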